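A rule modelled on typical successes throws out real cases that look different.

Vaccine developers may require an antigen fused to an assembling peptide to form detectable particles before animal testing. Yet an apparently unassembled fusion can strengthen antibody responses, possibly by assembling weakly in tissue. Only immunization reveals its worth.

Cell biologists may count mammary progenitors by the visible organoids they form. Progenitors making tiny clones are missed until the apparently empty wells are replated. In both cases, the rejects need a test of their own.

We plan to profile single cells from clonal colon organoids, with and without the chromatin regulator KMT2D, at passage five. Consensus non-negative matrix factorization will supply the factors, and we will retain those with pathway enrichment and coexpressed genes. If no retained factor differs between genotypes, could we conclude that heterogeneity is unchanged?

Coherence is our visible particle or organoid, and demanding it excludes irregular responses, so we could wrongly report no change. An unenriched, incoherent factor can mark cells that vary without sharing a state. For KMT2D this remains a suspicion, to be tested as follows.

1. Measure similarity among each rejected factor's top 5% of cells, and correlate clone-level usage with dispersion.
2. Refit thirty gene-wise shuffles. Variability should give lower similarity and a stronger positive correlation than these nulls.
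3. Check that associations survive depth matching, and seek support from chromatin accessibility entropy.
4. Judge replication by these properties, since the genes may change.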